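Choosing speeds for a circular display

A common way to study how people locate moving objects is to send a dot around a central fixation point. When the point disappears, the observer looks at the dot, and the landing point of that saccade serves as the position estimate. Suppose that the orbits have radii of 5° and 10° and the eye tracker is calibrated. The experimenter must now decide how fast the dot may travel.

Set the speed ceiling from the lowest saccade gain you can accept, where gain is amplitude divided by orbit radius. Attention can follow about 2 revolutions per second (rev/s), but saccades land well inside the orbit at far lower rates. This shortfall appears to involve saccade programming and should not be read as perceived position.

For radius R in degrees and rate f in rev/s, linear speed is v = 2πRf, and gain is roughly 0.39 + 0.56 exp(−0.010v). A minimum gain g therefore gives v_max = −100 ln[(g − 0.39)/0.56], or about 20°/s for 0.85. Convert with f_max = v_max/(2πR). The 5° orbit allows about 0.64 rev/s and the 10° orbit about 0.32. If the rates must match, use the lower one.

These constants are starting values, and the scaling with linear speed is less certain than the undershoot. Pilot stationary targets and speeds around each ceiling, blanking the dot at saccade onset and keeping short saccades. Then refit the curve and test whether radius adds anything.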